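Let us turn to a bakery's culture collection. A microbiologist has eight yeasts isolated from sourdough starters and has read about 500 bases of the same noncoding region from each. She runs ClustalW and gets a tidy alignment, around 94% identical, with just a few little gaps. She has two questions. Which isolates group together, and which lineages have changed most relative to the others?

Her two questions may deserve different analyses. For the grouping, she should treat gaps as unknown bases. For relative change, she should favor a likelihood that models insertions and deletions.

Why give up information for the first question? With perfect columns, you would keep it. But ClustalW saves on gap penalties by stacking bases that are unrelated, and the model believes every stack. You might think 94% identity is too high for that to matter. Yet it can be enough to wipe out a sizable gain in correct trees and leave a small loss. A score that compares branch lengths, after scaling each tree to a mean length of one, can still improve by around a tenth. That requires very short gaps, since the model counts each gapped column separately.

These expectations come from small simulated trees and one aligner, so she should check them. She can evolve yeast-like sequences on known trees, delete the gap characters, and run her own alignment command. Then she scores both analyses for topology and for lengths, and picks the winner for each question.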